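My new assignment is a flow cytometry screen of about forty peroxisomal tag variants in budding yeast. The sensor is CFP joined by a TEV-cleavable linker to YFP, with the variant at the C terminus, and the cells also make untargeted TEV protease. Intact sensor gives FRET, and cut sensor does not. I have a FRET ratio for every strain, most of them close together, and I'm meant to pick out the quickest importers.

Picking the highest FRET would assume that a sensor stays whole once imported. I can't count on that. Peroxisomes swallow folded proteins with partners attached, so the protease probably gets in on the sensor. The cytometer adds up cuts from everywhere in the cell, just as a blot would, and variants about tenfold apart in import before cleavage might score alike.

CFP is the piece that loses the tag, so its address tells me the order. Cytosolic CFP was cut first, and peroxisomal CFP was imported first.

I'll take the strains to the confocal with sensor expression matched. After titrating protease, including none, I'll settle on one level where both CFP pools are measurable. Directly excited YFP will mark peroxisomes. B is background-corrected mean CFP there over mean CFP in the cytosol, and I'll bleach YFP before reading CFP so that FRET doesn't dim it. Then I'll rank by the approximate fraction imported first, f = Bv/(Bv + 1 − v), using 0.0085 for the peroxisomal volume fraction v.

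Protease entry hasn't been observed directly, so I'll look for bright cyan puncta that have lost their FRET.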